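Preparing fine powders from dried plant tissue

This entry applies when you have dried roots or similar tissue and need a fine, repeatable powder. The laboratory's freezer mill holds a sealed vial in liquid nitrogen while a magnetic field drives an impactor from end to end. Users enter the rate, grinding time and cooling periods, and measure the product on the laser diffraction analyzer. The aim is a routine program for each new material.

Find the best impactor rate first, and tune the duration afterward. Maximum speed can yield powder roughly twice as coarse as a moderate speed, and running longer cannot be relied on to make up the difference.

1. Fix the vial type and load at those you will use routinely, since either may shift the optimum. Begin at 10 per second with four 3-minute cycles. Precool for 5 minutes and cool for 1 minute between cycles to keep the tissue brittle.
2. Run fresh loads at 8, 12 and 15 per second with identical timing. This is the most important step. Space the settings closely near the best one, because being off by two can enlarge particles by about half.
3. Rank the powders by D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction in the size class of diameter dᵢ. Inspect D90, the 90th-percentile diameter, as well, because D[3,2] emphasizes fines and can hide large fragments.
4. Hold the best rate and test four cycles of 1, 2, 3, 4 and 5 minutes. Take the shortest time on the plateau, since further milling wastes nitrogen and may coarsen the powder. When trials are impossible, default to four 4-minute cycles at 10 per second.
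5. Mill independent loads at the selected rate and its neighbors, because remeasuring one powder does not test milling repeatability. If size stalls at a fast setting, slow down before adding cycles.
6. Consider roasting beforehand at 180 °C for 15 minutes only if chemical change is acceptable. It may roughly halve the size, but a few extra minutes can scorch the tissue. Omit it when studying native properties, as it alters color, solubility and composition.

These starting values rest on a single material and instrument. Recheck the rate after any change of material, load or vial, and do not apply them to ball or rotor mills.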